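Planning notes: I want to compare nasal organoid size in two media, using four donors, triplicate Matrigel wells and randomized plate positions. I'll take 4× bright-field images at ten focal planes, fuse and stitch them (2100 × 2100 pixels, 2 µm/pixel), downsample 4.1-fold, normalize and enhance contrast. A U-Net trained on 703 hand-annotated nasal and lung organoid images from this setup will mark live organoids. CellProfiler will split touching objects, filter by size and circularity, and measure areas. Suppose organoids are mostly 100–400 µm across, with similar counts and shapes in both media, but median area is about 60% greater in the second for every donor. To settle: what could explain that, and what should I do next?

Let's imagine we reported better growth and were wrong, with every donor and plate position agreeing. We'd be looking for something that travels with the medium.

Working backwards, we first reach the outlines, since one medium might change edge contrast. After downsampling we have 8.2 µm pixels, so organoids span about 12–49 pixels. A 60% area gain means 26% in diameter, or roughly three extra pixels all round a 200 µm organoid. We'd expect edge bias nearer one pixel, so that's unlikely to explain it. Merging or selective filtering should also disturb counts or shapes, and those match.

One step further back, we reach what fills the outline. Nasal organoids can enlarge by adding cells or by secreting fluid into a lumen. Either could roughly double volume, as our numbers imply for spheres. That affects what we call the effect, but the size difference survives.

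So we'd conclude that the second medium really produces larger organoids, plausibly through greater proliferation, with lumen expansion as the alternative. Next we'd inspect the full-resolution images for larger lumens and thinner walls, then measure cells or DNA per well alongside EdU labelling. More cells would support growth, while similar cell numbers around larger lumens would indicate swelling.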